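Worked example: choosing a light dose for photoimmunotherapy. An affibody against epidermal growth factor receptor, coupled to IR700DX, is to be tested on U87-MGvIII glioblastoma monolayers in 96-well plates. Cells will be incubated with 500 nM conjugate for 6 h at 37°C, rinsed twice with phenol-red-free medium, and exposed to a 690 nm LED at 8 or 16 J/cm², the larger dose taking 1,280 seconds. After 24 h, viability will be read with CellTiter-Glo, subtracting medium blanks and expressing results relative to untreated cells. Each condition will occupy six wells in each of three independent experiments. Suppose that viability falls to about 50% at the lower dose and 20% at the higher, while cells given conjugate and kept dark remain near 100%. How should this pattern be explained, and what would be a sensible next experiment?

Let's start with what the dark wells tell us. They received the conjugate and stayed near 100%, so six hours of binding and uptake does little by itself. The loss needs light, and excited IR700 can supply it through membrane damage and reactive oxygen species. If 8 J/cm² leaves half the signal, a second equal dose should leave about a quarter, close to our 20%.

Now we ask what else separates illuminated wells from their reference. They receive light and may spend longer outside the incubator, about 11 or 21 minutes. Dividing 16 J/cm² by 1,280 seconds gives 12.5 mW/cm², which is gentle at a wavelength that cells and phenol-red-free medium barely absorb. To explain an 80% loss, we would need sustained heating well into the forties Celsius or a severe pH shift. Neither is likely from this exposure with a normally ventilated LED.

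Could the readout treat the wells differently? Residual dye might absorb some luminescence, but IR700 absorbs mainly far to the red of the luciferase peak, little remains after rinsing, and the dark wells contain it too. ATP can also dip in living cells, but such a large deficit after 24 hours most plausibly means fewer viable cells.

We therefore read this as light-dose-dependent killing by the activated conjugate, with half the viability lost near 8 J/cm². What we haven't yet shown is that it depends on the receptor. Next we would repeat both doses with excess unlabelled affibody, with a receptor-negative line and with free hydrolysed IR700, including light-only wells and matching rinses and bench time throughout. We expect blocking to rescue much of the viability and the other controls to be largely spared. We would use 16 J/cm² as the working dose for strong killing and keep 8 J/cm² for detecting shifts in sensitivity.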